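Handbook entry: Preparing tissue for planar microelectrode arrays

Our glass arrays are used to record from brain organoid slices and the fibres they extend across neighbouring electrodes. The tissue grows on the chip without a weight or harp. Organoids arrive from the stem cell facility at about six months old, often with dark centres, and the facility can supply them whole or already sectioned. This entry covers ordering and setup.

1. Order small, whole organoids. Precut slices look convenient, but days spent floating can stop them adhering to coated glass, and these recordings depend on adhesion.
2. Confirm that the chip tolerates the coatings. Apply 0.1 mg/mL poly-D-lysine overnight, rinse and dry. On mounting day, coat with Matrigel for one hour at 37°C and rinse with saline, so that tissue never waits for a chip.
3. That same day, cut 200–250 µm slices in ice-cold buffered saline, using 3% low-melt agarose for support.
4. Mount after just 1–3 hours of incubator recovery, since freshness matters most. Use a wide-bore tip and add medium slowly.
5. Place the healthy rim over the electrodes. The necrotic middle usually drops away, leaving a ring that can grip and sprout.
6. Check anchorage at the two-day feed and outgrowth around day four. Stain after recording, because some fibres may be astrocytic.

This advice extends sparse observations on ordinary coated glass. Test any longer hold against fresh slices from the same batch on spare chips.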